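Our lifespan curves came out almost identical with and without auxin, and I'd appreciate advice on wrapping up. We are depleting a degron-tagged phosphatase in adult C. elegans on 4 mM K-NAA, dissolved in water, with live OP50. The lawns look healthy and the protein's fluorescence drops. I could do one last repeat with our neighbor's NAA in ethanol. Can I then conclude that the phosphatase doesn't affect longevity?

Make that repeat a side-by-side pilot of IAA and K-NAA, each with untagged worms and its own solvent control. They can yield different phenotypes even when depletion looks good, and neither always performs better, so your negative result is provisional.

Don't treat the borrowed NAA as equivalent to your salt. At 4 mM, either free acid in ethanol can leave thinner lawns, and food supply affects lifespan. That lawn effect rests on little evidence, so check equally seeded plates first. If growth differs, feed all groups equal amounts of concentrated OP50.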